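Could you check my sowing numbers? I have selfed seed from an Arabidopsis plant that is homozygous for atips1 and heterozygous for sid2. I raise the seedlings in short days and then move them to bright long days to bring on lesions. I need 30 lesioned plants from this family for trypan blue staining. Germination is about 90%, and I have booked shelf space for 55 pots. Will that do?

Book space for about 185. Your 55 would suffice if only sid2 homozygotes stayed clean. Although sid2 is usually recessive, one defective copy prevents lesions in atips1, so expect just a quarter of the family to be lesioned. You would get about a dozen.

1. Check how this cross behaves by inducing a few genotyped sid2 heterozygotes from the family beside atips1 single mutants. Clean heterozygotes next to lesioned controls indicate dominant suppression. The evidence covers only one allele combination, so this is worth doing.
2. Unless those heterozygotes form lesions, set the lesioned fraction p to 0.25.
3. For about 97.5% confidence, choose N plants so that Np − 2√(Np(1−p)) is at least 30. This gives 165, or 184 seeds at your germination rate.
4. Transfer the family and controls at the same age into the same light, since later induction gives fewer lesions.
5. Test the counts against both 3:1 and 1:3, and genotype plants of each class. Lesioned plants should have two functional SID2 copies, and about two thirds of clean ones should be heterozygous.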